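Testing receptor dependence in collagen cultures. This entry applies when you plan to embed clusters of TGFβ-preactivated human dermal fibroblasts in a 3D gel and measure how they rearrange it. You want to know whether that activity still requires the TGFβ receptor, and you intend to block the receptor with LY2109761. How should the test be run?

1. Measure remodeling across threefold dilutions from 20 µM to below 1 µM. One high dose misleads, because 20 µM induces remodeling through MEK–ERK.
2. Include inhibitor without TGFβ, especially at the top dose, with matched DMSO at 0.2% or less. Remodeling above vehicle exposes stimulation by the drug.
3. Judge each dose by the matrix, since SMAD stays silent and cells stay viable at both 2 and 20 µM.
4. Assess receptor dependence at 2 µM, which suppresses remodeling in these cells.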